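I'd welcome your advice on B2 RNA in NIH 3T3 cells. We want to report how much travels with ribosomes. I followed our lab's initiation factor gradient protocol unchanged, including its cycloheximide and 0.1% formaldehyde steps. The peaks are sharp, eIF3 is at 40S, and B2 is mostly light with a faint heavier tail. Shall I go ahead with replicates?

Hold the replicates, because fixation sufficient for eIF3 may let B2 escape. You could need twenty times more: about 2% formaldehyde, applied to cells for 10 minutes at room temperature. Follow with sonication on ice, which opens resistant cells and leaves fixed polysomes detectable.

The best dose for B2 is uncertain, so include 0, 0.5, 1, 2 and 3%. Plot the percentage of B2 at or beyond 40S, and pick the plateau or the last dose before lysis deteriorates. Let retention decide, even though your sharp peaks will widen.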